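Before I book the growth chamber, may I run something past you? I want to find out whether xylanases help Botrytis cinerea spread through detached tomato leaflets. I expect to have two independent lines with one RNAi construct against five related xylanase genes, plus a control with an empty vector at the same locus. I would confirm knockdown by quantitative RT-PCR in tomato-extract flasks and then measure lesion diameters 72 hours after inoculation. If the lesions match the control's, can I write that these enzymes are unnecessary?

Your RNA would come from flasks, but your lesions from leaves. In B. cinerea, a construct that silences five xylanase genes in tomato-extract culture silences only three in tomato leaves, where the other two exceed wild-type expression. Normal lesions could therefore conceal a real requirement.

Inoculate leaflets with both lines and the control, in at least three biological replicates, and harvest at 72 hours and once during early spread. Measure each transcript with primers outside the RNAi fragments. Subtract the mean quantification cycle (Cq) of stable, fungus-specific reference genes from the target's Cq, then subtract the matching control's difference to get ΔΔCq. At near-100% amplification efficiency, relative expression is 2^(−ΔΔCq). Keep the five values separate. Call the enzymes unnecessary only if all five are suppressed, the lines agree and, where you can assay it, little activity remains.

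"What makes those two genes come back, and would that change the plan?"

The mechanism is unknown. Compensation among relatives is one guess, because deleting one raises some others. Whatever the cause, you need to know what is expressed in the lesions, so book space for the RNA harvests too.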